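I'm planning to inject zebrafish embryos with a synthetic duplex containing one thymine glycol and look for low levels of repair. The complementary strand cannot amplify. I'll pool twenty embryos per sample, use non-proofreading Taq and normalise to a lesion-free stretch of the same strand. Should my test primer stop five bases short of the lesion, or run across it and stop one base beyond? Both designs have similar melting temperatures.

Injection volume is most people's first concern, but normalising within the strand accounts for how much DNA each pool contains.

Your choice turns on how reliably each design rejects the unwanted template. In any amplification, a hurdle has to be cleared only once to yield a clean copy, whose descendants never meet it. Occasional successes thus become a steady false signal.

Your first primer leaves Taq to meet thymine glycol during extension, where it sometimes continues. Expect a delay of only about four cycles, equivalent to 6% repair. You could credit the embryos with activity they lack, or lose weak activity in that background.

I would choose the second. You might expect it to carry Taq safely over the damage, yet this placement can give five to six cycles, more than stopping before or directly opposite the lesion. One untested explanation is that Taq treats the pair beside the glycol as mismatched.

I can't promise the same ranking for your sequence in embryo preparations. Spike pure damaged and undamaged substrate separately into DNA from uninjected embryos, and compare ends at −1, 0, +1 and +2, looking for the widest gap with efficient control amplification. Stay with your Taq, as proofreading cuts the gap to roughly one cycle. Build the +1 primer with its penultimate A opposite the glycol and its 3′ base paired to the template's next nucleotide on the 5′ side.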